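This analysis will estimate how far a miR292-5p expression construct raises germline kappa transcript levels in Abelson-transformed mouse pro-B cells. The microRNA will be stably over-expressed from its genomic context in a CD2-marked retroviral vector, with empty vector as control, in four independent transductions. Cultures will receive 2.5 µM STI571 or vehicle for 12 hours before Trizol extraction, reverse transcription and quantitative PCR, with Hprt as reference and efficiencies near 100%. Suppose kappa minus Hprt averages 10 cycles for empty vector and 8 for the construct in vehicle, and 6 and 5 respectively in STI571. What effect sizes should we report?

With efficiencies near 100%, each cycle represents a doubling, and a smaller kappa-minus-Hprt value means more transcript. The construct lowers that value by two cycles in vehicle and by one in STI571, so each treatment needs its own comparison with empty vector.

One concern is that over-expressed miR292-5p could repress targets that it leaves alone at natural levels. That is plausible, and the genomic fragment may also yield the other strand or neighbouring microRNAs. It would matter if you were claiming a role for endogenous miR292-5p. Your question is how far this construct raises kappa transcripts, however, and any such activity is part of the construct's effect, so it doesn't change the estimate.

I also considered whether Hprt might shift when STI571 arrests the cells. A shift shared by both vectors cancels from the construct comparison within each treatment, although it would affect the apparent size of the drug induction. To explain away the construct effects, Hprt would have to fall fourfold in vehicle and twofold in STI571 specifically in construct-bearing cells, and nothing here suggests that.

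I would report that the construct raises Hprt-normalised germline kappa transcripts fourfold in vehicle (ΔΔCt of −2) and twofold in STI571 (ΔΔCt of −1). Relative to empty vector in vehicle, the levels are 1 for that baseline, 4 for the construct alone, 16 for STI571 alone and 32 for both. STI571 thus gives a 16-fold induction with empty vector and an eightfold induction with the construct. The construct's fold effect is halved under the drug, an interaction of one cycle, although its absolute increment is larger. Calculate confidence intervals on the cycle scale from the four transductions, then convert them to fold changes.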